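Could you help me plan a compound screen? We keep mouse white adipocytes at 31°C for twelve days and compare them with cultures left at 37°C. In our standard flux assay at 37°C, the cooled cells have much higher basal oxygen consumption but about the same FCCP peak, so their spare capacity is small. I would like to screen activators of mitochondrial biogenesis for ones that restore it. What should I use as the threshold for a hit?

First establish that there is a deficit to rescue. Cool-adapted adipocytes can have a higher maximum than controls at 31°C and lose that lead when measured at 37°C. Their basal elevation, typically around 2.5-fold, survives the warming. Your small reserve may therefore reflect the assay temperature in cells that have already gained capacity.

1. Before ordering compounds, assay adapted and control cultures together at each temperature. Allow about 90 minutes of CO2-free equilibration, and titrate FCCP in each condition, starting at 1 µM.
2. Remove each well's rotenone/antimycin-resistant rate, scale to DNA, and calculate reserve as maximum minus basal.
3. Compare the groups at 31°C and separately at 37°C, then test whether assay temperature changes the adaptation effect on each measure. This check matters because the pattern rests on one laboratory's work.
4. If a higher maximum emerges, corroborate it with mitochondrial DNA copy number, respiratory subunits and ADP-stimulated respiration in isolated mitochondria.

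If reserve is also reduced at 31°C, screen there and set your threshold from the variation among vehicle wells. Otherwise, rethink the screen, because your present data do not show that adaptation depleted anything.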